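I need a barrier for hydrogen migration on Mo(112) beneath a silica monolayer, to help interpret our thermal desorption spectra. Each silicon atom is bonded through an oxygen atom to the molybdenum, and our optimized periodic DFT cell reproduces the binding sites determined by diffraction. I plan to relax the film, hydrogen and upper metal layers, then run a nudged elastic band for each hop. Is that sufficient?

Yes, go ahead. Separate calculations with a sliding film and a laterally pinned film are needed when a weakly bound sheet has an unknown position over the metal, because that position can change barriers substantially. Your monolayer is chemically bonded at known sites, so its alignment is already established. Relax the endpoints as planned, keeping the bottom metal layers fixed, and converge each band. Confirm that each transition state has one imaginary frequency, then add zero-point and thermal corrections. One series will supply the barriers you need.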